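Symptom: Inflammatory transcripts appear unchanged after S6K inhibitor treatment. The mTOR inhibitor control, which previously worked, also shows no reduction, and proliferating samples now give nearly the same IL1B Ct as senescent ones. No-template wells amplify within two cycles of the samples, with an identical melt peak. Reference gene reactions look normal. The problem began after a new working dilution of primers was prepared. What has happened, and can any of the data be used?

The new primer dilution, or the water used to make it, is almost certainly contaminated with template, probably earlier PCR product. The matching melt peak argues against primer dimers, and normal reference reactions suggest the cDNA and master mix are fine. The contaminant swamps the real signal, making every sample look alike.

Discard the IL1B results obtained with that dilution, as they say nothing about either inhibitor. Background within two cycles represents about a quarter or more of the signal and can't be reliably subtracted. Earlier runs, reference gene data and other targets are usable if their own no-template wells were clean.

To recover the experiment:

1. Discard the dilution, its water and any primers diluted alongside it. Clean the bench and pipettes with 10% bleach followed by water.
2. Make a fresh dilution with new water and filter tips, away from PCR products.
3. Run triplicate no-template wells with known proliferating and senescent cDNA. Blanks should be negative and the Ct gap restored. If blanks still amplify, replace the primer stock and master mix.
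4. Rerun your existing cDNA with no-RT controls, checking that the mTOR inhibitor effect returns. If blanks are clean but proliferating samples still amplify early, remake the cDNA from stored RNA.

You probably won't need to repeat the cell treatments.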